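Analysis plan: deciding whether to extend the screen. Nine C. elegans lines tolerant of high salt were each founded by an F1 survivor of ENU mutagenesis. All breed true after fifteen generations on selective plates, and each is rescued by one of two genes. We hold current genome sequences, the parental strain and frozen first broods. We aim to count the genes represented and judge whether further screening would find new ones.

Genes will be counted per founder, because the current lines may underrepresent them. An F1 can pass selection with two heterozygous recessive mutations in one pathway. One may then fix and suffice, while a partner with lethal or sterile homozygotes disappears. Repeated recovery of two genes could therefore falsely suggest saturation.

Before counting, we will sequence each first brood alongside the parent. We will retain heterozygous and homozygous missense, nonsense, splice and frameshift calls, including those in essential genes. Neither an allele fraction well below 0.5 nor absence from the current line will disqualify a variant.

Mapped candidates will all be tested by RNAi in wild type on high salt, with negatives treated as inconclusive. Each leading allele will be recreated. If its heterozygote reproduces the founder's tolerance, that founder contributes one gene. Otherwise, we will compare large numbers of double and single heterozygotes at the original concentration, counting a partner when only the double survives.

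Partner loss is sparsely documented and its frequency is unknown, so we will apply no correction factor. We will not declare saturation while founders remain unexplained.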